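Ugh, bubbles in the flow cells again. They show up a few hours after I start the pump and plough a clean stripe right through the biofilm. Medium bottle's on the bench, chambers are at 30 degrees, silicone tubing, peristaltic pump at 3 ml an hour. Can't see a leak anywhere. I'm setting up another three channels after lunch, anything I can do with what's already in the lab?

Your medium is most likely degassing as it warms from bench temperature to 30 degrees. Put the bottle in a water bath now at about 37 degrees with the cap loose, swirl it occasionally, then keep it at 30 or slightly above during the run. If it contains nothing volatile, 15 minutes under vacuum in a sterile filter flask speeds things up.

For this afternoon:

- Put the pump upstream and raise the medium bottle, since suction draws air through silicone and fittings without any visible leak. Check that the bottle's vent filter is dry.
- Raise the waste outlet 20 to 30 cm above the chambers for slight back pressure.
- Add a bubble trap just before each channel. A sterile T connector with an upright syringe, half filled with medium and its plunger taped in place, will do.
- Prime fast with warm medium and tap out any bubbles before inoculating.

After a few hours, see where bubbles first appear. If it's where the line warms, it's degassing. If they start at one connector, recut the tubing and cable tie it. If they persist, shorten the silicone on the suction side.

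If you spot one heading for a channel, stop the pump, clamp the chamber inlet and draw it into the syringe.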